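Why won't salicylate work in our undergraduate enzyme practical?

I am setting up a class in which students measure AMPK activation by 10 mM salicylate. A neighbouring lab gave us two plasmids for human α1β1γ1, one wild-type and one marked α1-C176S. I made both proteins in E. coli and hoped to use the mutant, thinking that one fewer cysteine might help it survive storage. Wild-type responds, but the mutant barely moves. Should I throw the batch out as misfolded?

Calling it misfolded could cost you a perfectly good enzyme, because your two proteins probably differ by a phosphate. Bacterial wild-type phosphorylates itself on β1-Ser108, on something like half or more of the molecules. C176S leaves that site unphosphorylated. Salicylate binds in a pocket that pSer108 stabilises, so a weak response is expected.

Blot equal loads for pSer108, pThr172, total α1 and total β1, including CaMKK2-treated wild-type as a positive control. Your untreated proteins should have equal totals and no pThr172, with pSer108 only in wild-type. Next, give the mutant A-769662 and AMP together. Synergistic activation shows that it works.

For the class, incubate both proteins with CaMKK2 and MgATP until both sites plateau, then retest salicylate. Alternatively, treat the mutant with ULK1 and MgATP, trying 30 minutes first, to phosphorylate Ser108 without Thr172. Students can then compare treated and untreated enzyme.

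This behaviour has not been widely replicated, and culture conditions may change wild-type occupancy, so do the blot before writing your handout.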